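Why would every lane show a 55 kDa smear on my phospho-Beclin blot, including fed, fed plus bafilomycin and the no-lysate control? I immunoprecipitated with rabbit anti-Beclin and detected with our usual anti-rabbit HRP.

That smear is almost certainly the heavy chain of your rabbit IP antibody, which the no-lysate control contains too. Boiling in reducing buffer releases it at 50 to 55 kDa, where your anti-rabbit HRP detects it and obscures Beclin at about 60 kDa.

The easiest fix is a conformation-specific anti-rabbit HRP, such as TrueBlot or VeriBlot, which recognizes your native primary while largely ignoring denatured IgG. Rerun any leftover eluate on a fresh blot, fully reduced with fresh 50 to 100 mM DTT and boiled for 5 to 10 minutes, because incompletely denatured IgG is still detected. A light-chain-specific anti-rabbit secondary also works well and moves the background to 25 kDa.

Use only 1 to 2 µg of antibody per IP, and run an 8% gel longer to separate Beclin from the heavy chain. Keep the no-lysate control, which should now be clear in that region, and add an input lane and a starved positive control, since fed samples may have little phospho-Beclin.

If the smear persists, blot a beads-only sample, as protein A shed during boiling can also bind antibodies near that size. If the beads are clean, immunoprecipitate with mouse anti-Beclin and detect with a cross-adsorbed anti-rabbit secondary, or covalently couple your rabbit antibody to beads and elute with glycine at pH 2.5.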